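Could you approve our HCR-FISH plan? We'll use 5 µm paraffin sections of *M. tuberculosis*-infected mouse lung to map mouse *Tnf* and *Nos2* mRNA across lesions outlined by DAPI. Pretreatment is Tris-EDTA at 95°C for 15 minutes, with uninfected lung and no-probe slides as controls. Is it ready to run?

With a mild pretreatment, I always ask what encloses the target, because anything the reagent can't penetrate is underreported. Coarse cellulose, for instance, can yield too little sugar on analysis, probably because acid is slow to reach the middle of its particles.

In tissue like yours, the bacterial capsule and mycolic acids probably keep probes from much of the bacilli's own mRNA. People after those messages may need glycosidases, detergent, acid and mycolate esterases before lysozyme and heat. The evidence across labs is mixed, so check that on a known bacterial transcript if you ever take up such a project.

Both of your targets, though, are mouse transcripts. They lie in host cells, outside the bacterial envelope, and retrieval alone is sufficient for them. Keep your 15 minutes at 95°C and run the plan as written.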